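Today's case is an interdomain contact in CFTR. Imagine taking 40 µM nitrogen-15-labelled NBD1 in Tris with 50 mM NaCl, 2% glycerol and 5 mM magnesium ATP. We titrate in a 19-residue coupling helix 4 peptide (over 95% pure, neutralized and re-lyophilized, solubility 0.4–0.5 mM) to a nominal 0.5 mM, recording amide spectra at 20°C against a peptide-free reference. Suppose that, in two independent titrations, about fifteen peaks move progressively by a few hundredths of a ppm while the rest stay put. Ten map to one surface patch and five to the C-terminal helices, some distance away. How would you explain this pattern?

Your peptide reaches about a twelvefold excess over NBD1, and small, progressive shifts suggest weak binding in fast exchange. For an illustrative dissociation constant of 0.5 mM, occupancy would reach only about half. Because your endpoint sits at the solubility limit, any late flattening could reflect peptide coming out of solution. That would compromise an affinity estimate, but would hardly create two reproducible clusters.

I would also consider a drift in conditions. Tris buffers poorly near neutrality, but neutralizing the peptide removes the main acid load, and a pH change should affect titratable sites around the protein. ATP is in 125-fold excess and isolated NBD1 hydrolyses it very poorly, so nucleotide depletion is unlikely. With most peaks stationary, neither is a persuasive explanation.

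The more serious alternative is a second weak contact at the C-terminal helices, since there is ample free peptide. A single short helix is unlikely to span two distant sites, but amide shifts respond to conformational changes as well as contact, so a second site is not required.

The likeliest explanation is that the peptide binds at the ten-residue patch, particularly if this is the expected coupling-helix groove near F508, and allosterically alters the conformation or dynamics of the C-terminal helices. Both clusters should then follow the same titration curve, although two similarly weak sites could do so too. To distinguish them, mutate the main patch: losing both sets of shifts would support coupling, whereas persistent C-terminal shifts would indicate separate binding.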